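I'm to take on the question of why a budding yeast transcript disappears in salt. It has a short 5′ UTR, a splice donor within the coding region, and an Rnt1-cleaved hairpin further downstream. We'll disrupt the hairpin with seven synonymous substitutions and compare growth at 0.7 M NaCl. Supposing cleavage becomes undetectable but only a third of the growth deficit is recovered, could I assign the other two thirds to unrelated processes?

That subtraction treats the mutant as wild type minus one activity. But I would be installing seven bases as well as removing seven. Whenever an intervention can introduce a defect resembling the one it cures, I observe only the net improvement, and the new defect gets counted as unexplained background.

What could hurt this RNA besides Rnt1? There's a donor upstream, so a newly formed acceptor could bring in the spliceosome. Synonymous hairpin edits can cause such splicing. That it increases decay is probable, though the evidence is genetic and confined to one gene. My third could be too small, and I might go hunting for causes of a deficit that I had partly built myself. There is no correction factor to apply.

I can't divide up the phenotype until I know that removing the cleavage signal hasn't created a 3′ splice site. First I'll compare the edited and original sequences for new pyrimidine-A-G triplets, noting nearby pyrimidine tracts and branch points. RT-PCR spanning the donor, the edit and the native acceptors should expose added junctions, particularly in a nuclear exosome mutant.

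I'll also make a small in-frame deletion at the hairpin tip, verify its protein, and measure growth rates with the donor intact or disabled in all three backgrounds. If the deletion rescues more, and losing the donor brings the substitution level with it while barely helping wild type, I'll suspect added splicing and calculate cleavage's share from the allele free of new junctions.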